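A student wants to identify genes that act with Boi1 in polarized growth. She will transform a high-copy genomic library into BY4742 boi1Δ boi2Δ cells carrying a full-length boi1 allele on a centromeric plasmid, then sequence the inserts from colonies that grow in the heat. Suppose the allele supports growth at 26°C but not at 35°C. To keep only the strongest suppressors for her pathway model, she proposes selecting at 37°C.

**1. Would colonies at 37°C identify strong suppressors?**

Not necessarily. In this budding yeast system, some plasmid-borne mutants of full-length BOI1 fail at 35°C yet grow quite well at 37°C. If hers is one, transformants will grow without any suppressor, and she will build her model from irrelevant inserts.

**2. How could she tell whether her allele behaves this way?**

She should spot identical serial dilutions of the mutant and its parent on matched plates and incubate them for two days at measured temperatures of 35°C and 37°C. It does if the mutant grows clearly better on the hotter plate while the parent grows well on both. The same principle holds for any mutant: select at a temperature where you have seen it fail.

**3. How should she obtain her gene list?**

She should grow the cells at 26°C, select at 35°C and retest each candidate at 35°C beside an empty-vector control, because a plate that runs warm could mimic rescue. She should sequence the inserts that permit growth where that control fails.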